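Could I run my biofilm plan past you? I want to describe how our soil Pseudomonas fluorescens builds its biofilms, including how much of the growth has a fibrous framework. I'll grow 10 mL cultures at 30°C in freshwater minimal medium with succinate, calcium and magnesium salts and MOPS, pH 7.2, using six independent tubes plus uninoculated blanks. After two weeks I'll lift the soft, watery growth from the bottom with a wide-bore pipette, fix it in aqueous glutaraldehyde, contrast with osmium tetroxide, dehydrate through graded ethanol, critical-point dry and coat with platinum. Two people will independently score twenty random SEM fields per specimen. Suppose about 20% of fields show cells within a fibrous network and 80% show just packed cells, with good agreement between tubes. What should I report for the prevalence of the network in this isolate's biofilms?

The obvious reading is that about a fifth of the biofilm has a fibrous framework, and six agreeing tubes with random fields and two scorers make that look solid. But all six go through the same preparation, so their agreement can't tell us whether it changes the material.

What happens to soft, watery growth when it goes into aqueous glutaraldehyde? The fixative mainly cross-links amino groups, so it preserves cells well but does little to hold most polysaccharides, and osmium won't make up for that. A loose matrix can disperse in the fixative and leave with each solution change, especially if it depends on calcium and magnesium bridges that get diluted away. What remains would look like packed cells, which is just what you see in 80% of fields. With growth this fragile, the loss could involve most of the matrix.

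Could we at least call 20% a minimum? I don't think so, because ethanol dehydration can collapse a continuous gel into strands, creating fibres where there were none. Your uninoculated blanks will reveal deposits from the medium, but they contain no biofilm to test either effect.

I'd split the growth from each tube. Image one portion unfixed and hydrated in its own medium by confocal microscopy, with cell and matrix stains. Prepare another by high-pressure freezing, followed by cryo-SEM or freeze-substitution, and put the third through your present protocol, watching for shrinkage or fragmentation when the fixative goes in. Score them all by the same criteria, and base the prevalence on the hydrated and frozen material.

As it stands, you can report that about 20% of fields showed a network after aqueous fixation and critical-point drying. Its prevalence in the living biofilm remains undetermined and could be much higher.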